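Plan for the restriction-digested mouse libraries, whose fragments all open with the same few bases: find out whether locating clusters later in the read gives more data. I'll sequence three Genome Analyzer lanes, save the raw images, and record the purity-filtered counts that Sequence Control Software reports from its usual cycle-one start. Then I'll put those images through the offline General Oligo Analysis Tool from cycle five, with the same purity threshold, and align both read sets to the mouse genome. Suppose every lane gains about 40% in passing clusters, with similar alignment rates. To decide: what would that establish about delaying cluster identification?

A passing-cluster count measures how many spots the software resolves and then finds sufficiently pure. When every fragment opens with the same bases, all clusters light up in the same channel, so close neighbours merge and later fail the filter as their sequences diverge. Starting at cycle five, provided the shared sequence has ended, lets colour separate them. Reusing the same images excludes differences in loading and chemistry.

The comparison does change the program along with the starting cycle. If delay did nothing, any gain would reflect the offline tool's detection and calibration. To explain the whole result, however, the real-time software would have to lose about 29% of the usable clusters that the offline tool could recover from the same opening cycles. These are closely related implementations of the manufacturer's analysis, using the same purity threshold. With matched versions, a difference of a few percent, perhaps ten as a rough allowance, is much more plausible than 40%. Merging in a crowded, single-colour image can readily cause losses of the size observed.

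The extra counts could also be spurious. Noise or mixed spots would lower the alignment rate, so similar rates argue against them. One cluster called twice would align normally, but splitting on this scale is unlikely and would appear as identical reads at adjacent image coordinates. Genomic duplicates alone would be uninformative, because restriction fragments naturally share their starts.

The result would therefore show that the delayed analysis recovers about 40% more alignable reads from these lanes, and it would be good evidence that avoiding the shared opening bases is the main reason. That justifies adopting it for these libraries, although the gain will vary with cluster density. Running the saved images offline from cycle one would cheaply quantify the software's share, and should give counts near the real-time ones.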